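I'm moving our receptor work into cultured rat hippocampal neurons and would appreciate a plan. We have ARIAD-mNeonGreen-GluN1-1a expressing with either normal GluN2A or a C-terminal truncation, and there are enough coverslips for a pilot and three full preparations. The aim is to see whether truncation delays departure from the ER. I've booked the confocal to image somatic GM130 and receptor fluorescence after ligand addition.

The standard approach treats rising GM130 overlap as ER exit, but it fails if receptors never pile up in the Golgi. In HEK293 cells, GluN1/GluN2A appears on the surface by 60 minutes while that overlap stays unchanged. Your truncation could therefore look normal even if it is retained. Reports are inconsistent and neurons may differ, so spend the pilot testing both readouts.

1. Release wild type with 1 µM ligand. Follow mean receptor intensity inside the GM130 mask divided by that outside, every 15 minutes for an hour. Include GluN1/GluN3A at 0 and 30 minutes as the expected positive.
2. On sister coverslips, fix at 0, 30, 60 and 120 minutes and stain for mNeonGreen without permeabilization.
3. If the control becomes Golgi-enriched while GluN2A receptors only gain surface label, compare your constructs by surface staining. Use 60 minutes unless the pilot shows slower delivery.
4. Report background-subtracted surface label over native mNeonGreen, relative to released wild type, with no-ligand controls for both constructs.

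Also test tagged GluN1 alone, since endogenous GluN2 subunits can carry it out and mask a defect.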